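Dear colleague,

Can doing more leave you with less? In yeast, researchers lengthen a run of repeated genes by nicking the DNA at each end. Two vigorous nicks can work worse than an unequal pair, perhaps because breaking both ends together frustrates repair.

In bacterial gene editing, flooding recipients with plasmid donors can reduce the number edited. There the reason is known: repeated mating kills unprotected cells. The mechanisms needn't match for both to punish excess.

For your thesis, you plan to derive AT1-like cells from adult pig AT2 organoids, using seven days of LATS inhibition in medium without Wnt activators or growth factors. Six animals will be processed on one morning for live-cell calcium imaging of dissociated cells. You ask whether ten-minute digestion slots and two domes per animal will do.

Your timetable rests on an all-out induction, and your plan includes no milder one for comparison. Wherever output peaks at moderate drive, planning from the extreme overestimates the harvest. Your paired treatments resemble the two vigorous nicks, and marker staining, like the edited fraction of surviving bacteria, would conceal losses. Adult human organoids treated this way can become vacuolated and hard to dissociate alive. I suspect the same in pig, which would leave you late, short of cells and recording injury.

We don't know the cause, so we have no protective gene to add, as the microbiologists do. We do know that human cells induce AGER when the inhibitor simply goes into complete expansion medium. Try that beside your recipe on spare domes, beginning with 10 µM TRULI. Expect a mixed, largely transitional culture if pig behaves similarly. Inspect digestion every four minutes, and reserve thirty per batch even for the gentler medium. Then choose the medium and set dome numbers from live AGER-positive singlets recovered per dome.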